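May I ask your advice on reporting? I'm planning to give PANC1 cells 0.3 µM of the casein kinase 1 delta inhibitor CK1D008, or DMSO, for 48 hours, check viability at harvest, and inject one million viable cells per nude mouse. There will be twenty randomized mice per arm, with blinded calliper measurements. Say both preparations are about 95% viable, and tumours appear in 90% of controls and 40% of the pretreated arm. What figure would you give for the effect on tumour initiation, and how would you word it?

The counts would be 18 of 20 controls and 8 of 20 pretreated mice, giving a relative risk of 0.44.

One concern is that cells scoring as viable may already be destined to die or arrest. Under a rough single-hit model, these take rates correspond to 2.3 and 0.5 successful initiating units per inoculum, so general damage would have to disable nearly 80% of cells to explain everything. Equal viability after 48 hours argues against overt toxicity, although it cannot exclude lasting loss of proliferative capacity. Such loss would still be a real reduction in tumour formation caused by pretreatment. It would matter only to a claim of selective action on tumour-initiating cells, which would need clonogenic and limiting-dilution data.

Slower growth could also resemble failed initiation, but only if follow-up ended while tumours were still emerging. Observation should continue until incidence plateaus.

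The figure to report is a 50 percentage point reduction in tumour incidence, or 56% in relative terms. Suitable wording is: "Pretreatment of PANC1 cells with 0.3 µM CK1D008 for 48 hours reduced tumour take from 90% (18/20) to 40% (8/20) by day X after injection of one million viable cells (relative risk 0.44, approximate 95% CI 0.25–0.78). Viability at harvest was about 95% in both groups."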